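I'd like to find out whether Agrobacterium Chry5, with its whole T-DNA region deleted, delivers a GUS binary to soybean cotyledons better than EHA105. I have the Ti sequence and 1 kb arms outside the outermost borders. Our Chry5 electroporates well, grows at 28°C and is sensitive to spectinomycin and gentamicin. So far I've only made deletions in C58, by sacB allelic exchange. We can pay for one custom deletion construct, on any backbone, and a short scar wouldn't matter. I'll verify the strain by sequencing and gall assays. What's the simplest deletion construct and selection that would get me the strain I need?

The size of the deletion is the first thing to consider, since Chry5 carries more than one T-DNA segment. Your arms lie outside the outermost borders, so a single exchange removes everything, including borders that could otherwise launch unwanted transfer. The harder question is which donor will give you any exchange in an untested strain, since you can buy only one. A suicide vector has a brief chance to integrate, whereas a replicating one should have many generations in which to recombine. Its price is an excision step and a scar, which you don't mind. Whether Chry5 needs it is beyond what principles can settle. The sparse experimental evidence suggests that suicide donors risk giving no crossovers in this strain, however many isolates are screened, and nobody has established why.

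I would order a borderless pVS1 donor with spectinomycin resistance and sfGFP between FRT sites inside the arms, and sacB, gentamicin resistance and a red marker on the backbone. Grow transformants overnight without antibiotics, then plate on M9 containing spectinomycin and 10% sucrose to keep the cassette while losing the plasmid. Red survivors still carry the backbone, so take green-only colonies, confirm both junctions, and remove the cassette with a curable Flp plasmid before sequencing and gall assays.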